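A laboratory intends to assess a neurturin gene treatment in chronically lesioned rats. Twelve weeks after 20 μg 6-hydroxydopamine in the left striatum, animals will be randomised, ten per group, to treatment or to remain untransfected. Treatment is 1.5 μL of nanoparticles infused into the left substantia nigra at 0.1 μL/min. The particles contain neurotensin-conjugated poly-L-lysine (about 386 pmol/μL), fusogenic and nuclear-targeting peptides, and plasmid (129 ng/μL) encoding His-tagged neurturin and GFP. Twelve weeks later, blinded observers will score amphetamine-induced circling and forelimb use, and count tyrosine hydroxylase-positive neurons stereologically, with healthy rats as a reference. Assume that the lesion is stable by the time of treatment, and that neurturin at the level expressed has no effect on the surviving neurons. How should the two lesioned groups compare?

If neurturin does nothing and the lesion is stable, the two lesioned groups should look alike.

Only the treated rats receive an infusion, carrier, plasmid and GFP, so this expectation would fail if any of those produced lasting repair. The exposure, however, is a single dose of roughly 0.6 nmol of conjugate and 0.2 μg of DNA. Neurotensin can excite dopamine neurons briefly, but the peptide will be degraded long before testing twelve weeks later. Needle injury can cause local, temporary release of trophic factors, but the period when endangered neurons might be rescued has passed, and a small nigral infusion is unlikely to reinnervate a striatum several millimetres away. GFP has no trophic activity, and any cell loss from a slow 1.5 μL infusion should be minor beside the lesion.

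The straightforward expectation holds. Both groups should show similar amphetamine-induced circling towards the left, similar underuse of the right forelimb and similarly depleted tyrosine hydroxylase-positive counts in the left nigra, remaining clearly impaired relative to healthy rats.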